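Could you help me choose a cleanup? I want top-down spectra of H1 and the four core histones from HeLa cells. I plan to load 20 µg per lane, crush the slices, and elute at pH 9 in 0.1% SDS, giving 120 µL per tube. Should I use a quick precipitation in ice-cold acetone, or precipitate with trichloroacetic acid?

What I would examine is the mixture each option creates, because a reagent that is quiet in one solution may be reactive in another. Anything it makes before detection arrives looking like part of your sample. People who sequence RNA 5′ ends meet this when their own primer gives rise to convincing false tags, possibly by being copied and then joined to the capture sequence.

In your tubes, the troublesome combination is acetone and alkaline buffer. The likely chemistry is that acetone condenses with itself and the products modify protein. What you see is each histone's signal spread over +98 Da satellites, which you could misassign as proteoforms. Acetone can also cost you all detectable H1, though that doesn't follow from the analogy.

Take your second option, as being quick and cold won't reliably rescue the first. Drip 40 µL of 100% (w/v) trichloroacetic acid into each tube to reach about 25%, leave on ice for 30 minutes, and centrifuge cold for 10 minutes at 10,000 × g. This brings H1 down too, in a pellet you can redissolve. Wash twice with 500 µL of cold acetone, which should be less risky once the pellet is acidic, and let it evaporate before any pH 9 buffer goes in.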